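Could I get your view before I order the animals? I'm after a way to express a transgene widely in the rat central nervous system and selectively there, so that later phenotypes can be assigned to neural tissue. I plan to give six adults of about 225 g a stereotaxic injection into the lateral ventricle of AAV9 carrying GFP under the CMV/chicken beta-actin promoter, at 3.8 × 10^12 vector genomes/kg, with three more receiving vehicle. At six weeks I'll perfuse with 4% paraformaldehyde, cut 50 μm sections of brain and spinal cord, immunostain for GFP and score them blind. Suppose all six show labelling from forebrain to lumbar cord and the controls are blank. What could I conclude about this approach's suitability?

AAV9 put into a lateral ventricle travels with the cerebrospinal fluid, which is how it can reach tissue as far away as the lumbar cord. But that fluid drains into lymph and blood, and a substantial amount of vector goes with it. AAV9 persists in the circulation and readily transduces liver, heart and skeletal muscle. The CMV/chicken beta-actin promoter is active in all of those, so neither the capsid nor the promoter confines expression to the nervous system.

Would enough escape to matter? Your dose works out at about 8.6 × 10^11 genomes per rat. Even if only a tenth reached the blood, purely as an illustration, that would be nearly 10^11 genomes. I'd expect some peripheral expression, particularly in liver and quite possibly heart, as well as in dorsal root ganglia, which are readily reached by this route. How much depends on the preparation and the injection, but it could easily matter for a secreted protein or a phenotype involving weight, metabolism or movement.

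Now, you're only sectioning brain and cord. Those sections would look the same whether the liver was negative or full of GFP, and blank vehicle controls only establish that the staining depends on the vector.

So six positive animals would show that the approach gives reproducible, widespread CNS expression at six weeks. They wouldn't show selectivity, or justify assigning later phenotypes to neural tissue.

Before ordering, I'd add liver, heart, muscle and dorsal root ganglia to the collection, with GFP staining and vector genome qPCR, taking the qPCR samples before fixative goes in. If neurons are your target, I'd also switch to a synapsin promoter or include it as a second arm. That should greatly reduce expression in liver and muscle, though you'd still need to check the ganglia, since it is active in peripheral neurons too.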